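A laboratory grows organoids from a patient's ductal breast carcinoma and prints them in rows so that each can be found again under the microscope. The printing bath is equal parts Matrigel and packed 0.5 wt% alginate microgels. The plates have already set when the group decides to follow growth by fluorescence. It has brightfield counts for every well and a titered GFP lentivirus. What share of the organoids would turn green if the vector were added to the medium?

Expect nearly nine in ten. Pure set Matrigel permits almost no transduction, but blending it 1:1 with these microgels largely removes that barrier. Predictions drawn from Matrigel alone, or from published pore sizes for bulk alginate, therefore fall more than tenfold too low. Add the vector to the overlying medium, wait a few days, and divide fluorescent organoids by all organoids scored. The estimate rests on one organoid type and one reporter, so confirm dose and exposure in a few wells first. A positive organoid may still contain unlabeled cells.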